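A measurement that recognises objects by their borders will accept anything with a suitable border, whatever its origin. The structure being sought is consequently reported too often.

Automated pollen testing illustrates this. Living grains are counted as small stained bodies, but some varieties also bear stained droplets, probably extruded cytoplasm. These are counted as additional live grains, and viability comes out too high on slide after slide.

**Worked case**

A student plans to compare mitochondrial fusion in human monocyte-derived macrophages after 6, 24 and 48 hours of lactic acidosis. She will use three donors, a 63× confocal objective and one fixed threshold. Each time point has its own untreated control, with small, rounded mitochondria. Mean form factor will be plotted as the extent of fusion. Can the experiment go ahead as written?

Form factor, perimeter²/(4π × area), is calculated wholly from a border, so objects of different origin can be indistinguishable to it. Elongated mitochondria are the counterpart of live grains, and constricted or budding ones the counterpart of droplets. Because the controls lie near the lower limit of 1, either kind lifts the curve. A steady, reproducible "fusion" time course could therefore come from organelles that are dividing. Pollen droplets can be excluded by a minimum area, but a bud is measured as part of its parent, so that remedy does not transfer.

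The design must allow for the fact that initially round mitochondria can gain form factor while fragmenting, probably through budding. At each time point to be interpreted, the student should fix parallel wells for transmission electron microscopy and record the greatest edge-to-edge distance of 100–150 profiles per condition across her donors. She should compare distributions and donor means, accepting elongation only with longer profiles and continuous tubules, and describing a rise with smaller profiles as consistent with fragmentation.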